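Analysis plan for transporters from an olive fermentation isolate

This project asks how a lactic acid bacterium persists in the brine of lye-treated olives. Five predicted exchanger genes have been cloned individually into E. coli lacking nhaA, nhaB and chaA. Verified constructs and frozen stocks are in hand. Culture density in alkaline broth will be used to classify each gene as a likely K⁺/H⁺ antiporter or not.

The primary endpoint will be OD600 after 24 hours at 37 °C, at pH 8.0 without added KCl. Conventional supplementation with 87 mM KCl permits vector-only growth at this pH, and compensating with pH 8.5 can suppress genuine positives.

Medium will contain 10 g/L tryptone, 5 g/L yeast extract and 100 mM HEPES–Tris, with no KCl, NaCl, KOH or NaOH. Precultures in the same medium at pH 7.0 will be grown to OD600 1.0 and used at 1%.

A valid run requires growth of every strain at pH 7.0. At pH 8.0, a reference K⁺/H⁺ antiporter must restore growth, while the empty vector and a Na⁺(Li⁺)-only antiporter must not. Failing that, we will test small increments from pH 7.5 to 8.5 and adopt the mildest that distinguishes the controls.

Because these conditions have had little validation, classifications will be provisional. Rescuing genes will proceed to acridine orange dequenching in everted vesicles with sodium-free KCl. The remainder will be retested with 87 mM KCl to allow for low affinity.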